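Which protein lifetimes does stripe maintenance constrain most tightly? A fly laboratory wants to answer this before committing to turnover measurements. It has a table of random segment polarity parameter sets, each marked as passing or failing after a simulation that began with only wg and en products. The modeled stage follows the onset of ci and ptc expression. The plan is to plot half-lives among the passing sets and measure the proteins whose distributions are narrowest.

Consider how a parameter set θ enters those plots:

accepted density(θ) ∝ sampling density(θ) × H(θ) × R(θ, start).

Here H is 1 if the set can hold stripes, and R is 1 if the run reaches them. Each is otherwise 0. The laboratory wants H, but sees the product.

With an empty background, R favors sets that build CN before WG triggers stray en. Half-lives govern response times, so they can appear constrained merely because the simulation rebuilds regulators the embryo already has. Most otherwise acceptable sets may be lost.

To remove that artificial buildup, make production balance removal from the outset:

1. For each row of the table, take one cell with no EN or HH.
2. Solve d(ci)/dt = d(CI)/dt = d(CN)/dt = d(ptc)/dt = d(PTC)/dt = 0 with a root finder, varying the guess to check uniqueness.
3. Use the solution in all non-en cells, retain the stripe seeds, and rerun, including the failed rows.

Steady state is an approximation, and its effect on any particular half-life is uncertain. Overlay the old and new histograms, and distrust constraints that appear only with the empty background.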